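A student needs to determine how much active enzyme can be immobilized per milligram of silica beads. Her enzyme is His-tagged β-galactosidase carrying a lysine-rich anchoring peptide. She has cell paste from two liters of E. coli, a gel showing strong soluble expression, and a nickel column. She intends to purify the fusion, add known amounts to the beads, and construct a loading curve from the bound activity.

**1. Most people would first add nuclease, spin the lysate and load it promptly. Why might that spoil the loading curve?**

Solubility does not guarantee capture. Fusions with cationic peptides often leave in the flow-through and wash, possibly because their tags are masked, and digesting nucleic acids may miss that loss. If the eluate is largely host protein, she will overestimate the enzyme added, and contaminants may compete for the beads.

**2. How should she prepare the enzyme?**

The crucial step is a long incubation with the mild detergent sarkosyl (N-lauroylsarcosine) before clarification, which can improve capture without unfolding the enzyme.

- Lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Reserve an untreated portion.
- Add one part 2% sarkosyl in that buffer to nine parts crude lysate, giving 0.2%.
- Mix gently at room temperature for 15–18 hours.
- Spin at 15,000 × g for 45 minutes at 4°C, then filter at 0.45 µm and 0.22 µm.
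- Load, wash with Tris and salt buffer, and run a linear gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl.
- Dialyze into detergent-free buffer, such as 166 mM sodium bicarbonate pH 8.0.

**3. What must she verify before adding beads?**

Support for this treatment comes from few scaffolds, and it has not been compared with nuclease or higher salt. She should therefore purify the untreated portion too and blot both flow-throughs and washes. For each preparation, yield equals total eluted protein multiplied by fractional purity.

Sarkosyl slightly alters conformation while present, so she should measure activity per mole of enzyme after dialysis and check aggregation by dynamic light scattering. Clipping could remove the anchor without abolishing activity. If shortened bands appear, she can test a briefer or colder incubation, although neither is validated.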